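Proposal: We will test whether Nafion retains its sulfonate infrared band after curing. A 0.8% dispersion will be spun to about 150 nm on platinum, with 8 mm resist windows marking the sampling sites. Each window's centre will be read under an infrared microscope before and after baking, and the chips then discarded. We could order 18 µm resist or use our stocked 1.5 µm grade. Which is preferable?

Review: Shallow windows under a solvent-rich coating invite concern, since liquid covering their edges probably dries into a sheet that crosses them. In Nafion liftoff, that sheet may pull pads away, hence the advice to start with 15–20 µm resist.

Such a sheet may well form here, but it does its damage when the resist is removed, and yours never is. Both spectra come from undisturbed film millimetres from any wall, where a bridged edge cannot create or erase a band. Use the stocked 1.5 µm resist and collect the spectra as proposed.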